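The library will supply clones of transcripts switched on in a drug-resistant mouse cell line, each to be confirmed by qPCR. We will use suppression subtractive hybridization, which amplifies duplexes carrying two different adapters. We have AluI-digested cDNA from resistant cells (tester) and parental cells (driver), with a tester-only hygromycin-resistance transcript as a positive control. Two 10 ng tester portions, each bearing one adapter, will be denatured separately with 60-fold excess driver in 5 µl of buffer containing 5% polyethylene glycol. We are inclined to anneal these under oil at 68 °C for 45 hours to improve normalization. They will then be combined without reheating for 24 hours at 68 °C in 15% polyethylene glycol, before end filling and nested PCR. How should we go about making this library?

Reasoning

The main worry with 45 hours is that wanted strands could reanneal within each portion, giving same-adapter duplexes that PCR suppresses. Tester is at 2 ng/µl, so a 2 kb transcript making up one part in 10,000 contributes about 0.15 pM of each strand. Assuming the usual high-salt buffer and a rate constant of one to ten million per molar per second, rate times concentration times 160,000 seconds is about 0.02 to 0.2. At least 80% therefore stays single-stranded. A transcript a hundred times more abundant falls to between about 4% and 30%, which is the normalization we want.

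Could enough strands then find partners carrying the other adapter? Our rare transcript leaves roughly 400,000 copies of each strand per portion. Mixing dilutes them, but raising polyethylene glycol to 15% speeds annealing. Even if only 1% pair within 24 hours, we have thousands of templates, ample for nested PCR. Skipping reheating keeps the duplexes already formed out of play.

No fresh driver is added, so shared sequences might seem likely to escape. However, tester and driver strands of a shared sequence are consumed at the same fractional rate, leaving driver still in 60-fold excess among the survivors. Competition therefore continues through the second hybridization. Weakly induced transcripts will be enriched less, and some background will remain, but qPCR will sort those clones out.

Nearly three days at 68 °C could also damage DNA. AluI fragments average only a few hundred bases, however, and depurination is slow in mildly alkaline buffer, so we would expect a tolerable loss against that template count. The oil limits evaporation, and the hygromycin-resistance transcript will show whether a tester-only sequence comes through.

We are reasonably confident that none of these risks undermines the library, even allowing for the tenfold uncertainty in annealing rate. We should go ahead as planned, including the 45-hour first hybridization.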